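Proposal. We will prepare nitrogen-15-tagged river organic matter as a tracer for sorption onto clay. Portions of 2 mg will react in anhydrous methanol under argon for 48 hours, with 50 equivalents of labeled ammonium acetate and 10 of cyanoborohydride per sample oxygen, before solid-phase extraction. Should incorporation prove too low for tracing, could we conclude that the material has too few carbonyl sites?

Review. That inference treats one forceful condition as the ceiling. Output often crests at an intermediate setting and then falls. In yeast, two strong DNA nicks flanking a gene array can add fewer repeats than a strong and a weaker nick, possibly because simultaneous breaks frustrate repair.

Your reagent excess is the counterpart of the two strong nicks. It will understate what the material can incorporate, and you might abandon a workable tracer.

With river material, 50/10 equivalents gives roughly half the nitrogen-containing signal of 10/2, little better than 2/0.4. Extracted nitrogen also peaks at the middle dose, although the cause is unknown. Please center the preparation on 10/2, with those lower and higher doses and reagent-free controls alongside, and select the dose where both measures peak. If you need more tag, extend the reaction to a week and budget for carbon recovery falling from about three quarters to three fifths.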